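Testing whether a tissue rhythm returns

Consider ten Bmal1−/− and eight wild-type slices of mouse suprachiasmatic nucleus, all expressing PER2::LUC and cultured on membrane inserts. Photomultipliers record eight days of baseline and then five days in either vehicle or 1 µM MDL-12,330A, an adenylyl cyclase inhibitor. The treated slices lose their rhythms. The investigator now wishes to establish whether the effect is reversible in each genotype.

Luminescence rhythms in these two genotypes have different origins. Wild-type cells contain their own clocks, while mutant slices generate irregular cycles through intercellular coupling. After prolonged MDL-12,330A or H-89 exposure, wild types resume as soon as the medium is replaced, but mutants mostly stay arrhythmic until it is replaced again. An experiment that ends after one washout therefore makes recoverable suppression look permanent. Even a reversible inhibitor such as H-89 behaves this way.

The procedure should include two washouts from the outset.

1. Measure each slice's baseline peak-to-peak intervals.
2. Place its insert in a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal the dish and record at 36 °C.
3. Continue for three to seven days, enough to span several of that slice's longest baseline cycles. Expect little from the mutants yet.
4. Repeat the transfer with fresh medium and record for at least one further week. This is the decisive step, and additional rinsing on the first day is not known to replace it.
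5. Put wild-type and vehicle slices through the same changes. Move a separate mutant group into fresh drug each time to learn whether handling alone restarts cycling.
6. Remove baseline drift and require repeated peaks, with spacing comparable to pretreatment values. Neither brightness nor an isolated peak counts. Mutant intervals average around 18 hours and vary by five or six hours, so demanding a steady 24-hour period would reject real recovery.
7. State the fraction recovered after each washout. Only then challenge viability or conclude that suppression persists.

The mechanism is unresolved. Traces of drug may restrain the network, or it may need another stimulus from fresh medium. The evidence is qualitative and covers one dose of each inhibitor, so treat the durations as starting points and use step 7 to check the pattern in your own slices.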